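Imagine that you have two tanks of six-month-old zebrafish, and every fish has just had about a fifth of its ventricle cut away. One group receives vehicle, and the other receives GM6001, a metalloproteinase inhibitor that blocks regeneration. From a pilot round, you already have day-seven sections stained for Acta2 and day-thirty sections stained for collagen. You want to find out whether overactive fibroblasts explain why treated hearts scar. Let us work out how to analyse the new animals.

Most people would begin by counting interstitial Acta2+ cells and calling them myofibroblasts, as they would in a mouse. They would expect more with GM6001, and the scar would seem to settle the matter. But those additional cells lack a col1a2 fibroblast reporter, so virtually the entire difference may belong to another cell type. Endocardium is a candidate, although that is unproven. The stain also fails you in the vehicle tank, where fibroblasts switch on postnb and fn1a/b while acta2 shows no detectable rise.

Your most important step is therefore to give fibroblasts their own label. Use fish with a col1a2 or tcf21 reporter, and stain Acta2 and nuclei alongside it. Add fli1a, because endocardium transcribes col1a2 too. Endothelium makes up nearly half the uninjured ventricle, whereas epicardium and fibroblasts together make up only one or two percent.

Next, sample both tanks on days three and seven, and include uninjured fish. Vascular smooth muscle should stain brightly, which tells you that the antibody works. Set vessel-associated cells aside and score around 650 cells in each heart as reporter-only, Acta2-only, both or neither.

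Now divide the number with both labels by the total with Acta2. That is the fibroblast share. Anticipate something near zero, but let the counts decide, and use a second marker or lineage tracing in case the reporter misses cells. Then measure activation itself, from how abundant the fibroblasts are and how much postnb and fn1a/b they express.

What can you say about an increase on your pilot slides? Report more interstitial Acta2+ cells of undetermined identity, and mention that such cells have lacked a fibroblast reporter in this model. You cannot call them "myofibroblast-like", contractile or responsible for the scar.

Finally, our knowledge comes from single-cell expression data and first-week staining with one reporter and one nonspecific inhibitor. Retest the overlap at day thirty or after cryoinjury, and remember that fibroblasts might make scar without Acta2.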